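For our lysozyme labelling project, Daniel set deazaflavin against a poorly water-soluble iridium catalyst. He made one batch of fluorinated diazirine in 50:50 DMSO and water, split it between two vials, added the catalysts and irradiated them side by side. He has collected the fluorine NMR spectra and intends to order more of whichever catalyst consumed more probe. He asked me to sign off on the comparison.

I would hold the order. Deazaflavin reacts with DMSO under illumination, making dimethyl sulfone and wearing itself out faster, so the shared batch tilts the contest towards iridium. A reaction needing only minutes in buffer may remain unfinished after a quarter of an hour in that mixture. Daniel should rerun deazaflavin at 10 µM with 100 µM diazirine in phosphate-buffered saline, allowing just the 2% DMSO that the stocks bring. He can compare that with his existing iridium conditions or, better, with a water-soluble iridium analogue in the same buffer.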